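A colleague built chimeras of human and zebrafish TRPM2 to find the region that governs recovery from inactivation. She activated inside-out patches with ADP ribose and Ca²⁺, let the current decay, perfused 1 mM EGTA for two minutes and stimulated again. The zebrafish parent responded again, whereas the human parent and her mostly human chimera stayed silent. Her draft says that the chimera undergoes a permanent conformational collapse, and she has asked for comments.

These recordings do not establish permanence, because the silent channels may still hold Ca²⁺. If Ca²⁺ promotes inactivation, detailed balance requires the inactivated state to bind it more tightly. Recovery proceeds at about k₀/(1 + [Ca²⁺]/K), with k₀ the Ca²⁺-free rate and K that state's apparent dissociation constant. Her wash leaves around 1 nM, which permits zebrafish recovery but appears far too high for the human protein. Her swaps could simply be changing K.

The essential revision is a wash with low picomolar Ca²⁺. She should use 10 mM of the chelator CDTA in 140 mM Na-gluconate and 10 mM PIPES, brought to pH 7.1 with NaOH. It must contain neither Mg²⁺, which occupies CDTA, nor ADP ribose, which holds channels in the Ca²⁺-bound inactivated state. Any alternative chelator needs checking first: free Ca²⁺ ≈ apparent Kd × total contaminating Ca²⁺ / unbound chelator.

All bath solutions should carry 10 µM dioctanoyl-PIP₂ to maintain that lipid and 200 µM AMP to suppress TRPM4-like currents. The pipette should contain 1 mM EGTA.

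After inactivation in 32 µM ADP ribose with about 110 µM free Ca²⁺, she should sample washes from ten seconds to several minutes, using rapid exchange and 1–2 s agonist pulses. Pulses must be few, since channels rescued by CDTA inactivate again very quickly. Fitting normalized peaks against accumulated wash time, without the pulse time, gives the time constant and plateau to report.

The deciding control is EGTA followed by CDTA, for equal times on a single patch. A response after CDTA alone supports trapping. Her zebrafish parent is the positive control and needs no stronger wash.

She should anticipate partial recovery at best and describe it cautiously. Support in human channels is only qualitative, picomolar values are calculated rather than measured, and CDTA could remove structural metals. Any rescue would not show that recovery happens inside cells.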